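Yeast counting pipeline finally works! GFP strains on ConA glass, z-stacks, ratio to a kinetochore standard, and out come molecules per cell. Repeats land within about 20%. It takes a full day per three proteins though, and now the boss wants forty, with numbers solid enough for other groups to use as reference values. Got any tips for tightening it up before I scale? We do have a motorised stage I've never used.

Nice work! Repeats within 20% are fine, so I'd tackle systematic error first, since any bias in your standard carries into all forty numbers.

- Check the calibration against a second standard, such as a nucleoporin or a 120-subunit nanocage carrying the same GFP. Published kinetochore counts have varied, especially those anchored to Cse4.
- Image your standard and an untagged strain every session, and apply flat-field, bleaching and depth corrections.
- Fix the medium, temperature and harvest density, and verify each strain's tag and growth.
- Collect three independent cultures on different days, with a few hundred cells each, and report calibration uncertainty separately.

Then put that stage to work. Use a ConA-coated glass-bottom 96-well plate and a saved position list, with about ten fields per well and hardware or brightfield autofocus. Load around ten strains at a time so cells don't sit for hours, and automate segmentation with YeaZ or Cellpose. Rerun your first three proteins this way to confirm the numbers hold.

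Before imaging, run all forty through a flow cytometer if you can. It flags mixed populations and strains too close to autofluorescence, which are better measured by quantitative western or targeted mass spec. Check five or so of the brighter ones by one of those methods too, because independent agreement is what will persuade other groups to use your values.

Include the untagged parent in those checks, using shared native peptides or an antibody against the protein itself and normalising to total protein. Tagging lowers the abundance of a minority of yeast proteins, which GFP calibration can't reveal. Where levels differ, divide that protein's count by its tagged-to-untagged ratio, and label unchecked values as counts of the fusion.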